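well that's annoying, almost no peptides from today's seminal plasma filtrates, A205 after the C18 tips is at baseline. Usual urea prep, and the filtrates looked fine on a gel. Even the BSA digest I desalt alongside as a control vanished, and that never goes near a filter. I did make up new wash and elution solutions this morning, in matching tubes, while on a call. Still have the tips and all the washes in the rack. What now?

You probably swapped the wash and elution solutions, so your peptides should be in the saved washes. Keep everything. Losing the BSA too points squarely at the desalting.

Make fresh, labelled solutions, typically 0.1% TFA for washing and 60% acetonitrile with 0.1% TFA for elution. Dry the BSA wash, redissolve in 0.1% TFA and desalt on a new tip. If the signal returns, do likewise for the samples, including their flow-throughs, since equilibrating in elution solution would have prevented binding.

If that's empty, the elution solution may have lacked acetonitrile, so elute the original tips again. Failing that, acidify the flow-throughs below pH 3 and reload them.

For a quick check, spot both old solutions on Parafilm. The one containing acetonitrile spreads more, and it should be the elution solution.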